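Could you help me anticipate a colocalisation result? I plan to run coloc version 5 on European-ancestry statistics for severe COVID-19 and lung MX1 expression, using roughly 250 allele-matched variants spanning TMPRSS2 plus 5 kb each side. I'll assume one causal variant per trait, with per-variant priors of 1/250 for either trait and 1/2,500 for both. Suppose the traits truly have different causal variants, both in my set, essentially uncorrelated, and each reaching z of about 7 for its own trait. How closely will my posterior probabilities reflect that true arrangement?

Coloc converts each variant's association with each trait into an approximate Bayes factor, then sums the prior-weighted evidence for five hypotheses. Support for distinct causal variants (H3) comes from multiplying the two traits' Bayes factors at different variants, whereas support for a shared variant (H4) comes from multiplying them at the same variant.

With typical standard errors, a z of 7 gives a Bayes factor of very roughly 10⁹, and an unassociated variant gives about 1 or less. Because your causal variants are uncorrelated, each should look null for the other trait. H3 therefore collects both large factors, about 10¹⁸, while H4 gets only one at a time, about 10⁹.

Your priors are much larger than the defaults, so could they force a shared result? A shared configuration has weight 1/2,500 and a distinct pair has weight (1/250)², or 1/62,500. That favours sharing 25-fold per configuration, which is negligible against evidence of roughly a billionfold the other way. The default priors give a 1,000-fold advantage and would reach the same conclusion. The hypotheses that only one trait or neither is associated also lose heavily, since each leaves at least one strong signal unexplained.

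Your posteriors should reflect the true arrangement very closely. Expect PP.H3 above 0.99, probably rounding to 1, with PP.H4 and the other three near zero, correctly indicating separate causal variants for severe COVID-19 and lung MX1 expression.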